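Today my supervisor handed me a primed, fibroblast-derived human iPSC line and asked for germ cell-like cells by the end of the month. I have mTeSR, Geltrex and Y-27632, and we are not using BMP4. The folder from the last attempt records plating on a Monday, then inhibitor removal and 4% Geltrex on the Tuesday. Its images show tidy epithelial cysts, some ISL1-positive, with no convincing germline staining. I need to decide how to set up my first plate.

What these colonies become depends on how soon after seeding they are covered with matrix. At about 2 hours, I should get mixed cysts whose amnion-like cells induce germ cell fate nearby. At 24 hours, I should get just the epiblast-like and amniotic structures in that folder. Adjusting density or adding a gel bed would waste my month.

So I must treat adding matrix and removing inhibitor as separate steps. I will coat with 1% Geltrex for an hour at 37°C, then seed 30,000 single cells/cm² at 08:30 with 10 µM Y-27632. At 10:30, I will gently switch to mTeSR with 4% Geltrex, prepared cold and still containing 10 µM Y-27632. The inhibitor comes out at 08:30 the next day, and each daily feed includes Geltrex.

On day 3, I will count TFAP2C/SOX17/NANOG triple-positive cells over all nuclei, hoping for a few percent. Nobody has established that 2 hours is ideal, and this line is new to me, so spare wells will get their first overlay at 12 and 24 hours.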